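Whenever the portion you sample changes between measurements, you risk reporting that change as news about the whole. Take plasma dried on a blood-separating strip. For reasons still unexplained, the band next to the red cells gives up more protein, so two cuts from identical blood can disagree.

Or take decades of plankton sampling from cargo ships. The sampled water may show no warming although the surrounding region warms, possibly because shipping lanes have edged into cooler seas. Neither the scissors nor the ships are guaranteed to revisit the same place.

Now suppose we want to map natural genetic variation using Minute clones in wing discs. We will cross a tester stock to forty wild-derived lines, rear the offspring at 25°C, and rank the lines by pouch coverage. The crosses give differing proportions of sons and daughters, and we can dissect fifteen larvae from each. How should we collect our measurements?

Again, a small portion must speak for each group, and its value will lean toward whatever we happen to catch. Each cross is a voyage, and the sexes are warmer and cooler waters. It is a particular fact of this system, with no known mechanism, that Minute cells cover less pouch in males. Son-rich lines would sink in our ranking, and we could end up mapping sex ratio.

So identify females before dissecting, and take fifteen from every cross. Put females from one reference line in every heat-shock batch. Then score apoptosis within two cell diameters of the winners as a separate trait. It shows no detectable sex difference, and helps us distinguish altered killing from altered growth.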